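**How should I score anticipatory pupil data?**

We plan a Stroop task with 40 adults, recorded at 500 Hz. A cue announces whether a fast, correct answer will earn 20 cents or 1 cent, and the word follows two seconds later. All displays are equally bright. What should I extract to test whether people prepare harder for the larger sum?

**Best answer**

You're reading a slow indicator just after the thing that drives it switches on. Such an indicator can be moving briskly while having hardly got anywhere. People who know when a word is coming seem to save their effort until the last moment, and the pupil trails behind. That is probably why mean size against a pre-cue baseline can suggest that money makes no difference when it does.

Extract the rate of dilation. Fit a straight line to cleaned pupil size against time in seconds, from about 700 ms before the word to 300 ms after it, for each participant's average in each condition. Steeper positive slopes suggest more preparation. The window is provisional, so pool all conditions, find where the final rise begins, and fix your start there before comparing the two rewards.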